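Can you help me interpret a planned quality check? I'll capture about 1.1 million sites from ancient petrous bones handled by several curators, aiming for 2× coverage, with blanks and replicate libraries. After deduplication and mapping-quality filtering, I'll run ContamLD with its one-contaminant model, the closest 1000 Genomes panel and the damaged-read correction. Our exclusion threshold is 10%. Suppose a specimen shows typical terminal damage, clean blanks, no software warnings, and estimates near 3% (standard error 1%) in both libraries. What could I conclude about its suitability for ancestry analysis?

ContamLD detects contamination through the breakdown of linkage between nearby alleles, since a foreign read does not follow the specimen's haplotypes. Handling by several curators raises the question of whether a one-contaminant model is adequate. Two contaminant reads from different people would lack the correlation expected from a single person, and that extra breakdown could inflate the estimate.

The size of this effect follows from the read pairs. At 3% contamination, about 94% of pairs are wholly endogenous, 5.8% contain one contaminant read, and 0.09% contain two. The mixed pairs carry nearly all the signal, and they lose linkage regardless of who supplied the foreign read. The number of contaminants matters only for the last group, which is about one sixty-fifth as common. The bias should therefore be roughly a tenth of a percentage point or less. It also points upward, so it could not make a badly contaminated specimen pass.

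Underestimation would matter more. The correction treats damaged reads as endogenous, so contaminant DNA that had itself become deaminated would be partly subtracted away. To bring a true 10% down to 3%, however, the contaminant would need to carry damage at something like 70% of the ancient DNA's rate. That is unlikely for DNA from curators' handling, and the absence of warnings gives some further reassurance. The same correction largely absorbs modest mismatch with the reference panel, and 2× coverage supplies ample data.

The specimen can reasonably be accepted for ancestry analysis. Each library indicates about 3% contamination, with an approximate 95% interval of 1 to 5%, comfortably below the 10% threshold, and multiple handlers do not change that reading. A small amount of contamination probably is present, so any conclusion resting on an ancestry component of only a few percent should be checked using damaged reads alone.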